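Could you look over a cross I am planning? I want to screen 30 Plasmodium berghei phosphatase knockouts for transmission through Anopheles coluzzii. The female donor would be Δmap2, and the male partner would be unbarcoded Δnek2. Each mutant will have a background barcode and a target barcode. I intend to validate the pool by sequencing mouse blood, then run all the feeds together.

Pilot the cross in mosquitoes first. With Δnek4 males in A. coluzzii, Δmap2's barcode holds in blood but falls under half of reads and fluctuates widely in oocysts and sporozoites. Whether Δnek2 changes that is an open question, and blood sequencing would hide the same failure. Build in Δhap2, which works with Δnek4 apart from missing genes the male's copy rescues. Across a few replicate feeds, count oocysts and calculate donor reads over total barcode reads in midguts (day 12) and glands (day 21). With abundant oocysts and values around 50%, run everything.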